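Dear student,

Seeing equally sized prion aggregates in mutant and normal yeast, a hasty reader would declare the mutation harmless. But the tagged protein fragment used to track aggregates can erase a real difference, possibly by recruiting helpers that break them up. A tracer can repair the defect it was meant to reveal. Now to your plan.

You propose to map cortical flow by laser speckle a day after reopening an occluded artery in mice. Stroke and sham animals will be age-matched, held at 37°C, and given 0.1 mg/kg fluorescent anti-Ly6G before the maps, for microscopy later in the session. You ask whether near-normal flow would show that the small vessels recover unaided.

Your readings all come from tissue already exposed to a label, and a label that engages the faulty component may ease the fault. Stroke is your mutation, and the antibody your fragment. If lodged neutrophils limit reperfusion, you might credit nature with a recovery you assisted. Shams would have little to gain and give no warning.

So you could claim only near-normal flow after anti-Ly6G. In amyloid mice, this dose can raise cerebral flow without depleting neutrophils, probably by making them less adhesive, while wild-types show no rise. Reports conflict, and for stroke I merely suspect it. Unlike the yeast tracer, yours can simply be added later. Take your main maps before injection, then follow the same regions after antibody or vehicle in both groups, and test whether stroke animals respond more.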